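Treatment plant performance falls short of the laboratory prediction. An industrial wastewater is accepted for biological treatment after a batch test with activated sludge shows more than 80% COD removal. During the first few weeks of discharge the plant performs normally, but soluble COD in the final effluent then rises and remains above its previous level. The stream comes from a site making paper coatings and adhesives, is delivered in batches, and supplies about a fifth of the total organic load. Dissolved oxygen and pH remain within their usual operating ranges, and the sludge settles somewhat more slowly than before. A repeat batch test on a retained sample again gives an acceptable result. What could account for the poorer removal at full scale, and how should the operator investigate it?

The likeliest explanation is that the batch test counted adsorption as biodegradation. Coating and adhesive wastes contain polymers that fresh sludge can take up without degrading. The plant would perform normally until its sludge became loaded, after which soluble COD would break through and settling could suffer. A repeat test with unexposed sludge would still pass because it offers fresh surface.

The next possibility is that a component such as polyvinyl alcohol degrades, but too slowly for the plant. Its degraders can be lost at short sludge ages, in cold weather or between deliveries. Alternatively, later batches may differ from the retained sample, perhaps containing more polymer or biocide. Nutrient shortage is also worth excluding, since these wastes are often low in nitrogen and phosphorus.

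The operator should first compare effluent COD with delivery dates, temperature and sludge age, check residual ammonium and phosphate, and ask about formulation changes. The quickest discriminating experiment is to test retained and current wastewater with both plant sludge and unexposed sludge, including blanks. Filtered COD should be measured at the start, after three hours and then daily, alongside oxygen uptake in the same mixture with nitrification suppressed. Rapid removal with little oxygen demand indicates adsorption, especially if it weakens on repeated dosing. A clean three-hour result does not exclude it, because polymer fragments released later may also stick to sludge. Gradual removal therefore indicates degradation only if oxygen uptake keeps pace. Some shortfall is normal as carbon becomes biomass, but final blank-corrected uptake well below 60% of the added COD, despite high removal, suggests removal without mineralisation. Respiration below the blank indicates inhibition. Poor results with only the current sample point to a changed waste.

Prolonged aeration of final effluent with a little sludge will show whether the residual COD is slowly degradable or persistent. If doubt remains, two bench reactors, with and without the stream, should be run at the plant's retention time and temperature for about three sludge ages.

Meanwhile, deliveries should be reduced and fed steadily from a balancing tank. Slow degradation calls for a longer sludge age, and nutrient shortage for dosing. Persistent or inhibitory material needs segregation or pretreatment at source, such as coagulation for latex or ultrafiltration for soluble polymers. Future acceptance tests on polymer wastes should include oxygen uptake as well as COD removal.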